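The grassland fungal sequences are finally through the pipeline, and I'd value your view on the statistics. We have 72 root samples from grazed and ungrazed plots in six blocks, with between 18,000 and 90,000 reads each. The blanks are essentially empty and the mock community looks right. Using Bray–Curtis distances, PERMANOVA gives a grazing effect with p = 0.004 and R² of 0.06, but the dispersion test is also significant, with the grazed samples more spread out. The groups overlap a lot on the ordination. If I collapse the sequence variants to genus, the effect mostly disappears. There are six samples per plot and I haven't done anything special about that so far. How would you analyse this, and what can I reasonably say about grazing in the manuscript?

Fix the replication first, because p = 0.004 is not valid if all 72 samples were permuted freely. Grazing was applied to plots, so you have six pairs.

Rarefy to 18,000 reads, average the six samples within each plot, and run PERMANOVA on the twelve profiles with block fitted first and permutations restricted within blocks. There are only 64 arrangements, and mirror images give the same statistic, so the smallest possible p is about 0.03. Show an ordination joining each pair, and check the result with Aitchison distances.

Treat dispersion as a question of its own. Calculate each plot's mean distance from samples to their plot centroid and compare those in pairs, since grazing may make communities patchier. PERMANOVA is fairly robust to unequal spread in balanced designs, but this remains a caveat.

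The weaker genus result could reflect turnover within genera, or the loss of unassigned variants, so check how many reads were dropped and try 97% clusters.

If the plot-level test holds, you could write, "Grazing was associated with a modest shift in root fungal composition, mainly at the sequence variant level." Give the 6% as descriptive of sample-level variation, and claim greater heterogeneity only if the paired comparison supports it. If neither holds, report the effect sizes and say that six blocks gave no clear evidence of a difference.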